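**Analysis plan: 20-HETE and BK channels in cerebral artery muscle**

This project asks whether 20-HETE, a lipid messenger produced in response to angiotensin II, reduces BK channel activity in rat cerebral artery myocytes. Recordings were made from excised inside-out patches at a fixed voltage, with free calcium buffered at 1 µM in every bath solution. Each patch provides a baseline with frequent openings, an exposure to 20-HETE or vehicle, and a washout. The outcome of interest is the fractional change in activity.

A hasty result would credit every fall in activity to 20-HETE, although excised patches can run down by themselves. We will therefore judge the effect against time-matched vehicle recordings.

We also considered whether inhibition could be concealed. That happens in cell-attached recordings when an agonist raises cytosolic calcium and so stimulates the channels it also inhibits. The remedy there is to establish high calcium with ionomycin beforehand. Our patches are excised, and the buffer fixes calcium at their cytoplasmic face, so the ordinary comparison applies.

1. We will identify openings with a half-amplitude threshold and confirm that successive baseline segments agree.
2. We will compute NPo = Σ(j × t_j)/T for each period, with t_j denoting time spent with j channels open and T the period's duration.
3. We will express inhibition as 1 − NPo(exposure)/NPo(baseline).
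4. We will report the difference between the lipid and vehicle groups with a confidence interval, accounting for patches from the same animal.

Recovery during washout will count as further evidence against rundown. Conclusions will apply to the calcium concentration and voltage tested.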